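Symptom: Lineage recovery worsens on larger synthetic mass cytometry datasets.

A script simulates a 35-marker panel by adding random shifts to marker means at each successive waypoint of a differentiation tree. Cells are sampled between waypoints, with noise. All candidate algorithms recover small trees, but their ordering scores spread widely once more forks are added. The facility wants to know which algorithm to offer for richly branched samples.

Possible cause: Random shifts can carry a new branch back towards an older one. The labels still describe a clean tree, while the intensities contain shortcuts. More forks create more opportunities for this, and algorithms differ in their tolerance, so a plot of score against size mixes two effects.

Check: Build a nearest-neighbour graph on the transformed intensities. Divide the number of edges between branches with no common branchpoint by the total number of edges. Do the same in each embedding. Overlap in every representation points to the script. Overlap in just one points to that embedding, which may need more dimensions. The ratio has no validated threshold, so confirm it by viewing cells coloured by true branch.

Remedy: Plot the ratio against fork count, and rank algorithms only at sizes where shortcuts are rare. List the remaining results separately. Then rerun with a differently built generator, screening it identically and keeping cells per branch fixed. Offer an algorithm for complex samples only if it leads on cleanly separated trees from both generators.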